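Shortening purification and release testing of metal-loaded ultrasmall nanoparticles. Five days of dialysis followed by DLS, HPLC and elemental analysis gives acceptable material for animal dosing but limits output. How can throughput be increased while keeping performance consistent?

Replace dialysis with tangential flow diafiltration, which usually cuts purification to a few hours, and run the release tests in parallel. One to two days from crude product to release is realistic.

1. Choose the membrane by measured retention. Start with 3 to 5 kDa regenerated cellulose for particles of about 3 to 5 nm, or 10 kDa for larger ones. Check the permeate for particles, since losing the smallest can change renal clearance without changing DLS.

2. Prefilter, concentrate moderately, and wash at constant volume with 8 to 10 diavolumes at about 0.5 to 1 bar transmembrane pressure. Fix the pH, temperature and concentration between batches.

3. Follow permeate conductivity and UV absorbance to set the endpoint, and confirm it with a free metal assay. Xylenol orange works well for unchelated lanthanides.

4. Check whether dialysis also served as an aging step. Five days allows loosely bound metal to leave and surfaces to mature. If rapidly purified material drifts or leaches, add an overnight hold and a short final wash.

5. Split three batches between the old and new methods. Compare size exclusion profiles, metal loading, free metal, yield, serum stability and function against preset limits. Near the renal threshold of roughly 6 to 8 nm, add Taylor dispersion analysis, since DLS and reversed-phase HPLC can miss a 1 to 2 nm shift. Even if everything matches, run one small animal comparison that includes early blood and urine samples, since late totals can hide altered kinetics. If clearance changes, reset any imaging or irradiation delay from a new blood and tissue time course.

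6. For routine release, keep DLS, HPLC and metal content, and check pH, osmolality and endotoxin after sterile filtration. If elemental analysis is the bottleneck, use X-ray fluorescence or another rapid assay calibrated against ICP, with periodic confirmation.

Below about 20 mL, centrifugal filters are simpler: use four or five rounds of fivefold dilution and never spin them nearly dry. Desalting columns are better for particles that aggregate on membranes. If only dialysis preserves performance, run parallel cassettes against 100 volumes with changes every few hours, which often finishes within two days.

Keep a stable reference lot that performed well in animals, and run it beside every batch to separate product drift from instrument drift.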